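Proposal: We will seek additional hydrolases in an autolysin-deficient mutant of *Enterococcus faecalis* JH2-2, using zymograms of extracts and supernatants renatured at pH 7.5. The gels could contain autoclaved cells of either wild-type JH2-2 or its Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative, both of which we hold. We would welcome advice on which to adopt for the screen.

Review: Detection here depends on a whole structure giving way. Whenever a signal needs that much accumulated effect, modest but real activity scores zero. Some phages, for instance, multiply on a bacterium without forming plaques, because a visible hole in the lawn takes repeated rounds of spreading infection.

Your equivalent of the plaque is a patch emptied of wall. Wild-type walls probably have enough cross-links to survive limited cutting, so you could overlook the very enzymes you seek. The derivative lacks class A penicillin-binding proteins and is less cross-linked, and its autoclaved cells can reveal a hydrolase that parental walls miss.

Adopt the derivative, keeping identically prepared wild-type cells for comparison. Its matching background is useful, as another strain's walls can be poorer substrates. Harvest at about OD600 0.3, autoclave, and treat half with trichloroacetic acid to remove wall polymers. That treatment improves some digestions and prevents others, so cast both halves in separate gels, starting at 0.2% weight/volume, and renature for 72 hours.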